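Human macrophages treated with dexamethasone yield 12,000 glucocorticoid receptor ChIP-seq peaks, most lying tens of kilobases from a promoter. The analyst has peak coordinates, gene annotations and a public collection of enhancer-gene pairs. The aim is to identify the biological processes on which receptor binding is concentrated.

Enhancers can loop past genes, so documented links supply targets that proximity misses. Yet a link is documented only if an assay detected it. If a fraction c of functional distal peaks has links, requiring links discards the other 1 − c. Their nearest genes are correct often enough to carry signal, which accumulates across a gene set.

It follows that each distal peak should take its linked genes if any exist, and otherwise the gene with the nearest start site. Leave enhancers unextended, since flanking DNA would inherit unsupported links. Then test enrichment, correcting for assigned sequence length.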